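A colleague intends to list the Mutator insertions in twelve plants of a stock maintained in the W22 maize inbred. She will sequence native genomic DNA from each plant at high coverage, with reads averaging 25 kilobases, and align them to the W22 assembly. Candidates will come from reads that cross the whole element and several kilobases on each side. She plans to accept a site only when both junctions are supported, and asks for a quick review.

These reads arise from single genomic molecules sequenced without amplification. A molecule spanning an insertion carries the left flank, the element and the right flank together, so its two junctions are recovered in the same observation.

A two-junction rule causes trouble when the ends are recovered separately by transposon-anchored PCR. In high-cycle nested Mutator libraries, about a quarter of sites show only one end, and counts differ several hundredfold among insertions. For those libraries, it is reasonable to accept either end in one row pool and one column pool, then check about 20 weak or one-ended calls in siblings against strong ones.

Her design has no step in which one end can amplify better than the other. The assembly also comes from the same inbred, so both flanks should align. A spanning read with only one flank matching the locus deserves suspicion as a chimera, misalignment or rearrangement.

She should confirm that the flanks map to adjoining positions in consistent orientation, and go ahead with both junctions required, as planned.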